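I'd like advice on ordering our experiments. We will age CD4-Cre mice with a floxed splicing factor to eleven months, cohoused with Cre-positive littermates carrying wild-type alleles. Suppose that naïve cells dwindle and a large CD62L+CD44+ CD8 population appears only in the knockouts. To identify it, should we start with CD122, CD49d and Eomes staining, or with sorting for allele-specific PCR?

Microbial exposure is the usual worry with old mice, but your cohoused controls share it. I am more interested in one population rising as its source disappears. If a modification handicaps cells, any that it misses inherit the vacant space, and months of growth can turn a trace into a majority.

CD4-Cre misses under 1% of thymocytes. In a mouse short of T cells, these can multiply, become CD44-high and display virtual memory markers. Your stain could therefore appear to confirm a new mutant fate in cells that still have the splicing factor.

Start with PCR, treating undeleted cells as the first explanation to exclude. Sort naïve, CD62L−CD44+ and CD62L+CD44+ cells, and test each for floxed and deleted alleles. Include CD4 as well as CD8 cells, and young mice as well as old, since replacement can hide behind normal frequencies. If the new population retains the gene, it shows that mutants fail to persist or compete, and says nothing about their becoming memory cells.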